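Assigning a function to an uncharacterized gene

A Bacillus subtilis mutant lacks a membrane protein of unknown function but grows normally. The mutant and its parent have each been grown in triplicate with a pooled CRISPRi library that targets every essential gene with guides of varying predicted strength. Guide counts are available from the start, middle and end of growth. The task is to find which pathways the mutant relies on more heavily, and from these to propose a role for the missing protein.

A pathway analysis inherits the omissions of its gene list. Build that list from two comparisons: the area between the strains' knockdown curves, and their difference in fitted fitness at zero predicted guide strength.

Area alone can overlook genes that barely tolerate repression in the parent and tolerate it still less in the mutant. Moderate and strong guides push both strains to the fitness floor, leaving only the weakest to distinguish them. If a pathway's members share this sensitivity, the whole pathway may disappear from the results.

First, calculate guide fitness as log2 fold change relative to non-targeting controls, after equal numbers of generations. Scale predicted strength s from 0 to 1.

Next, fit f(s) = B/(1 + exp(−H(s − M))) to each gene in each strain, where B is the depletion plateau, H the steepness and M the midpoint. Permit negative M and leave f(0) free, since the weakest guides may still repress. Retain flat, heavily depleted curves.

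For every gene, form D(s) = f_mutant(s) − f_parent(s). Its mean across strengths is the area score, and D(0) is the weak-end score. Where no guides lie near zero, use the lowest strength covered in both strains. Negative scores indicate a greater cost to the mutant.

Obtain 95% intervals from a paired bootstrap that includes replicate variation. Accept a candidate when either interval excludes zero, applying any false discovery correction across both sets of tests. Carry the union into the pathway analysis, recording direction and detecting score, with no further area filter.

Before interpreting it, plot each measure in the mutant against the parent. Judge hits against any global shift, remembering that subtracting the trend can erase a real shared response. Check that weak-end hits rest on several agreeing guides with counts above the detection limit. If all guides saturate in both strains, use the middle sample or mark the gene unresolved.

The gain from the second score is not well established, so retest the genes behind your proposed function with individual weak, strong and non-targeting guides. The weak guide should separate the strains, while the strong one impairs both.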